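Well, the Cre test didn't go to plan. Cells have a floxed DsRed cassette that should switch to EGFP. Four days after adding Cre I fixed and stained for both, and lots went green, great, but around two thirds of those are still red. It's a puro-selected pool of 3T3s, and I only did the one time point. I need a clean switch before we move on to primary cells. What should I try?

Most likely the switch has worked and you're seeing leftover DsRed. The protein is very stable, so after excision it disappears mainly by dilution as cells divide. Four days is often too short, especially if the 3T3s became confluent, and antibody staining picks up small remnants. The other serious possibility is that your pool carries multiple reporter copies per cell, with only some recombined, leaving those cells making both colors.

Since you stained, also check the antibody. Some rabbit anti-RFPs can recognize EGFP too, making fully switched cells look double positive. Many are specific, so test yours by staining EGFP-only 3T3s that never carried DsRed. If they show red that disappears when you omit anti-RFP, change antibodies or use native fluorescence. Red that remains suggests bleed-through, secondary binding or autofluorescence. Check that no-Cre cells aren't green as well, to catch reporter leak.

A time course will separate leftover protein from unrecombined copies. Repeat the Cre treatment, keep the cells subconfluent and sample at days 4, 7, 10 and 14, ideally measuring native fluorescence by flow. Include no-Cre and parental cells. If red falls steadily in the green population, you just need to wait longer. If native red plateaus above background, unrecombined copies remain. Check where the puro gene sits too, because if it's inside the floxed region, continued selection will kill fully switched cells and enrich the doubles. Leaving puro out after Cre avoids that.

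For a quicker answer, sort the live double positives around day four and run genomic PCR for the unrecombined cassette, or RT-qPCR for DsRed with a no-RT control. Little or no signal compared with untreated cells points to leftover protein.

If native red persists, give a second round of Cre or use a more efficient delivery method, such as adenovirus or mRNA. Failing that, remake the line at low copy number, aiming for under about 20 to 30% transduction if it's lentiviral, or screen a few clones for a clean switch.

Your primary cells may divide more slowly and stay red much longer. Plan to score EGFP gain as the switch, or use a reporter with a destabilized red protein if you need prompt loss of red.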